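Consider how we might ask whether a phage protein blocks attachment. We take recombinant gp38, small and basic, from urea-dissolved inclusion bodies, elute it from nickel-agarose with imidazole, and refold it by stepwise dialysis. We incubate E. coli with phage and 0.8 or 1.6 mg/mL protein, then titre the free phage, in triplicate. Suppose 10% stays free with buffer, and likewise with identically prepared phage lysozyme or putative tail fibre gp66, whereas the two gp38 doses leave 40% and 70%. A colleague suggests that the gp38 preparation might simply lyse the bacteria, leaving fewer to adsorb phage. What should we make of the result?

Your colleague's suggestion is fair, since a basic protein at these concentrations could damage membranes, but consider how much lysis it would take. With roughly first-order adsorption, free fractions of 10%, 40% and 70% correspond to relative rates of about 2.3, 0.9 and 0.36. The two doses would have to remove roughly 60% and 85% of the adsorbing capacity. Killing that many cells wouldn't necessarily suffice, because dead cells and envelope fragments generally keep their receptors and still bind phage. Being basic is also a long way from being able to dissolve E. coli during a short adsorption assay. Lysis is therefore an unlikely explanation, and comparing turbidity with and without gp38 would readily expose it on that scale.

Residual urea, imidazole or nickel could also distinguish a protein preparation from buffer. However, dialysis should leave little, and the lysozyme and gp66 went through the same process without any effect. Those errors should largely cancel. The inactive lysozyme helps on this point, though it can't itself exclude lysis by gp38, since lysozymes ordinarily cannot cross the outer membrane.

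What identical preparation doesn't match is the protein's own charge and, at equal mass, its molarity. A small cationic protein might coat the negatively charged surface and obstruct phage without recognising a particular receptor. Phage lysozymes are often small and basic too, so if yours is, its inactivity argues against simple coating. Either way, this concerns how attachment is blocked.

I would take the result as good evidence that gp38 inhibits adsorption in a dose-dependent way, cutting the rate roughly 2.5-fold and sixfold. That fits competition for the phage's receptor. To claim that specific mechanism, show that gp38 spares an unrelated phage using another receptor, or fails to bind receptor-deficient cells.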